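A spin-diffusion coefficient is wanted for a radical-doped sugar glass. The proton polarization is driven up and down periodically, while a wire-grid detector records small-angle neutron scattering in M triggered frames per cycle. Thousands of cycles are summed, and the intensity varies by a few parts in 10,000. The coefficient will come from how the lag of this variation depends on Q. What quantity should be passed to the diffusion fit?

In frame k, each pixel records I = (B + s)(1 + ε), where B is static, s is the signal and ε is any frame-locked detector modulation. Subtracting the cycle mean leaves Z ≈ s + Bε.

The phase of ε shifts between rows, so even illumination largely cancels it. Beam spots, however, spread their uncancelled modulation along the wires, adding a low-Q term L that falsifies the lag.

An identically cycled and framed blank reproduces L, provided the detector is stable. Therefore fit s ≈ Z(sample) − Z(blank), on a common scale. Never normalize by a spot, which would inject its ε everywhere.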